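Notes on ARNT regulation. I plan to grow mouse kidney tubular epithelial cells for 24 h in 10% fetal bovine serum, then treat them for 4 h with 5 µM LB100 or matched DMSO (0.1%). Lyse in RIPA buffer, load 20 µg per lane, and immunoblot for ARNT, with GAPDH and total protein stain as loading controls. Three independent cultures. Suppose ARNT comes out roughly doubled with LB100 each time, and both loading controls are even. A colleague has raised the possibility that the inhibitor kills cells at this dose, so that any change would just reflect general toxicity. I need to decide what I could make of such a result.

LB100 inhibits the serine/threonine phosphatase PP2A, with some activity against related enzymes such as PP5. Substrate phosphorylation rises soon after the drug enters cells, and this can alter a protein's synthesis or turnover within hours. Loss of viability generally develops more slowly, as disturbed cell-cycle control takes its toll over a day or more. Low micromolar concentrations are the usual working range, so 5 µM for 4 h in serum-grown cells is a short, moderate exposure.

Could cell death nevertheless double ARNT? Each lane holds 20 µg of protein, so simply having fewer cells would not raise the band. Selective survival of ARNT-rich cells would require losing at least about half the culture's protein within four hours, with the lost cells containing almost no ARNT. That would be obvious in the dish and in the lysate yield, and is implausible at this exposure. Dying cells also tend to shut down translation and degrade proteins, which would more likely lower ARNT. Nor is ARNT a typical acute stress protein, being fairly constitutively expressed, unlike its partner HIF-1α. Even GAPDH and total protein signals do not measure viability, but they do exclude unequal loading and argue against gross degradation. DMSO is the same in both groups.

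General toxicity is therefore not a credible explanation for this result, and the experiment can go ahead as planned. I will normalize ARNT to total protein, express each treated sample relative to its matched vehicle, and report all three ratios.

If each is close to two, I can conclude that LB100 roughly doubles ARNT protein in these cells within 4 h, consistent with an LB100-sensitive phosphatase, most likely PP2A, normally keeping ARNT levels down. Whether the increase comes from faster synthesis or slower degradation would be the next question.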